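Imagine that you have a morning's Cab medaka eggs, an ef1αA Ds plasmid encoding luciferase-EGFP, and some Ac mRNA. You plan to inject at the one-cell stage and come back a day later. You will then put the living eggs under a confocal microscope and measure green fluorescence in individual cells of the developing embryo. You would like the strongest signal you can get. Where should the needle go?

Notice that the measurement is made in the embryo's own cells. There is a job for which the customary cytoplasmic injection costs you dearly: making one-day whole-egg lysates with this same plasmid and mRNA, where injecting the yolk gives severalfold more luciferase activity. But that route puts the fluorescence mainly in the yolk, and a glowing yolk does nothing for the cells you want to image. Cytoplasmic injection gives those cells the stronger signal, and a few more eggs survive as well. So inject the cytoplasm, just as you normally would.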